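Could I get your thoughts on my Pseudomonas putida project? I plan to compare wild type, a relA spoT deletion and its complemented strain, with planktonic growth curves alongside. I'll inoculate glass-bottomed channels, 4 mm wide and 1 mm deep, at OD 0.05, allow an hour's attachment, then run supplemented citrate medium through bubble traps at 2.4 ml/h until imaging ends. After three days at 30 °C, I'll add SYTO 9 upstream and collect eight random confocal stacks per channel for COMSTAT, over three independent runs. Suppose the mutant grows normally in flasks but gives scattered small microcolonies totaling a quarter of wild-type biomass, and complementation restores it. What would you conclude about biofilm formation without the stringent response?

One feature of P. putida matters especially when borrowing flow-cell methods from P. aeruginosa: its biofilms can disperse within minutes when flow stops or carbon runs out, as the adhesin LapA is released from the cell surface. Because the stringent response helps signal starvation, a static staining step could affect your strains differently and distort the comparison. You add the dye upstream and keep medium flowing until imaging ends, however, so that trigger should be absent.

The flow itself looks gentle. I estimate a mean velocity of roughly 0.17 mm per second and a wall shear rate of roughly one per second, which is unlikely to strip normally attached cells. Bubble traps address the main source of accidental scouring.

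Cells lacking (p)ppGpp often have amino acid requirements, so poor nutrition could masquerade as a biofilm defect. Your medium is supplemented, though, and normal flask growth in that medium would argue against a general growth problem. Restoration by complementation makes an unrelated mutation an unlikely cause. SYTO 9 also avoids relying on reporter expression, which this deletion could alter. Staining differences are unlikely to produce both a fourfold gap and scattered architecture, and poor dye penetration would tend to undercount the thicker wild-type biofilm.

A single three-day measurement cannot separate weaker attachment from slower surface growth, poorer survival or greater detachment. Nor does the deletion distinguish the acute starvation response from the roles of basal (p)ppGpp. Before discussing mechanism, though, what shows that the remaining quarter is attached at all? That shear rate corresponds to only about a millipascal. Flow too gentle to strip a biofilm may also be too gentle to clear cells and clumps that have merely settled on the bottom glass, and you never raise it. SYTO 9 stains them alive or dead, and COMSTAT counts them all. Such material would add little to a thick wild-type biofilm but could make up most of a sparse mutant signal. Complementation and repeated runs would look the same either way.

I would conclude that the mutant is defective, possibly almost completely, but not that it still forms some biofilm. Flush every channel identically with warm medium at a higher rate, chosen on spare wild-type channels to clear drifting cells without tearing established structures, and compare the same fields before and after. Then stain with propidium iodide alongside SYTO 9. Only clumps that stay put and are viable would support reduced rather than abolished biofilm formation.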